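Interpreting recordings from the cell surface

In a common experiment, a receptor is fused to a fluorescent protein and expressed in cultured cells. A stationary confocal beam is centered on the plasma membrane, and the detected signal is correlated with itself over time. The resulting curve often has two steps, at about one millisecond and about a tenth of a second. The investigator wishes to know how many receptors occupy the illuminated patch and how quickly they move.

The beam also illuminates cytoplasm, where membrane-bound receptor can diffuse on the millisecond scale. No free fluorophore is required. Assigning the first step to blinking can therefore overstate both dark-state occupancy and surface abundance.

Use the form G = (photophysics factor) × [(1 − f) × slow 2D diffusion + f × fast 3D diffusion]/N + offset, beginning with a photophysical time of 5–10 µs. Then enlarge the observation volume by doubling the pinhole diameter. Keep the diffusion assignment only if the fast time lengthens, because photophysical times are nearly independent of volume.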